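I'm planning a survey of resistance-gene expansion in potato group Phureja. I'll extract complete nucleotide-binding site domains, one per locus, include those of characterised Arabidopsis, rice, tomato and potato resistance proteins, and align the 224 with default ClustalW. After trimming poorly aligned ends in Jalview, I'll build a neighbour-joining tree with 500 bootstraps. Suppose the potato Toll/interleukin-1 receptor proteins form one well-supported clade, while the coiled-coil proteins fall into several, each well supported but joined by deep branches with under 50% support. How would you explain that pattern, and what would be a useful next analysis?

I first wonder whether the foreign reference sequences could split the potato proteins artificially. Divergent sequences can disturb an alignment or attract long branches, but here they would have to create several well-supported groups from complete, homologous domains anchored by conserved P-loop, kinase-2 and GLPL motifs. That seems unlikely. A rice or Arabidopsis protein falling between potato groups more probably marks lineages older than the species split.

Could default ClustalW and neighbour joining be losing deep signal? To some extent, yes, so I wouldn't interpret the order of the coiled-coil clades. But that mainly affects branches already flagged as uncertain. Support below 50% leaves their relationships unresolved and does not demonstrate independent origins.

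I would therefore read the pattern as the expected history of this family. The Toll/interleukin-1 receptor proteins form a distinct lineage with characteristic nucleotide-binding domains, while the coiled-coil proteins comprise several old, divergent lineages. Later duplication within each produces recognisable clades, whereas roughly 300 heavily substituted residues retain little information about the earliest splits.

My next analysis would be to map clade membership onto the Phureja chromosomes. Close relatives in physical clusters would indicate tandem expansion, which I expect to dominate, while relatives in duplicated syntenic blocks would suggest segmental or whole-genome duplication. For the largest clades, I would then add the full tomato complement and reconcile separate maximum-likelihood trees with the species tree, since characterised references alone cannot show which expansions are specific to potato.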